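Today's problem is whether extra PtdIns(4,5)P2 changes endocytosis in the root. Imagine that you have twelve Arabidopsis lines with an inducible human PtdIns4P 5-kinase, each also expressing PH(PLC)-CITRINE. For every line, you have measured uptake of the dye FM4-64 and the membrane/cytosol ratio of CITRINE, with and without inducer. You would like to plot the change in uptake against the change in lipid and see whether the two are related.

Start with the horizontal axis. It is tempting to put the CITRINE ratio there, but in Arabidopsis roots this sensor can remain cytosolic while PtdIns(4,5)P2 rises enormously. A strong line could land at zero on your plot, and you might conclude that uptake changes without any change in lipid.

Why does the sensor miss it? We do not know. Native proteins may outcompete it, or the lipid may turn over too quickly. Seeing it respond to salt would not show that it detects this kinase's product.

So we measure the lipid in all twelve lines and their parent. Prepare induced and mock samples, with at least three replicates of three seedlings about six days old. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours, and match the induction to your uptake assay. Extract the lipids, separate them by thin-layer chromatography, and read the plate with a phosphorimager. If you cannot use isotopes, find a collaborator or use phosphoinositide mass spectrometry.

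Now divide PtdInsP2 and PtdInsP by total labeled phospholipid. Calculate induced over mock for each fraction and for the PtdInsP2/PtdInsP ratio. An accumulator has parent-like mock levels, and both its PtdInsP2 and its ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff, so judge it against your scatter.

Next, vary dose and time, checking that product climbs as substrate drops. Use the shortest adequate induction, because roots can develop defects within 12 hours, and repeat the uptake assay under those conditions. For supporting evidence, image PH(FAPP1) in a separate color and watch for its departure from the plasma membrane.

Finally, plot uptake against the measured PtdInsP2 fold change. Remember that the plate does not separate isomers and that whole seedlings dilute root-specific changes. Since PtdInsP also falls, even a tight correlation cannot implicate PtdIns(4,5)P2 alone.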